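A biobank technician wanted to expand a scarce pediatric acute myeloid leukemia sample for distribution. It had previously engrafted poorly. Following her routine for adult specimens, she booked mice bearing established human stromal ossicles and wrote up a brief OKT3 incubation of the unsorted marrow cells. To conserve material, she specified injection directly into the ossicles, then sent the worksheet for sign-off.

The reviewer should switch her to intravenous injection. With OKT3 alone, T cells placed directly in an ossicle can escape control and cause graft-versus-host disease before weak AML takes hold. Intravenous cells populate ossicles roughly as well without irradiation. She should incubate with 1 µg OKT3 per million cells for 15–30 minutes, then inject 0.4–1.0 million unwashed cells per mouse. Evidence is slim and varies among laboratories, so she should verify the choice by tracking human CD3 monthly and measuring leukemia in the harvested ossicles.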